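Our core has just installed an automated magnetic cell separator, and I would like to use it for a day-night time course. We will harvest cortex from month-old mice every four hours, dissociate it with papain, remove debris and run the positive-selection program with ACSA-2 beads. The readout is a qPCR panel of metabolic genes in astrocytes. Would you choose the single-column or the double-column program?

Run a depletion program before either. At this age, roughly one selected cell in three can be an O4-positive oligodendroglial cell, and a second column is unlikely to shed anything carrying beads.

Block Fc receptors, label with anti-O4 beads alone and collect the negative fraction. Then label that fraction with ACSA-2 beads and run double-column selection. Plan on about 85% astrocytes instead of 60%, with several percent still O4-positive. Those numbers are not well established, so try one suspension both ways on your instrument, and stain for both markers at every time point.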